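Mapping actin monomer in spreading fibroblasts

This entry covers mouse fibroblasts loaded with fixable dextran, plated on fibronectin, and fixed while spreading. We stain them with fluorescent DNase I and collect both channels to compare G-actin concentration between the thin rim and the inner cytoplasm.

1. Prepare sister coverslips, because dextran normalization leaves mitochondrial and pointed-end staining uncorrected.
2. Before fixing, release their monomer with 1% Triton X-100 for 3–5 minutes. Use isosmotic stabilizing buffer with 10 µM each of phalloidin and taxol to preserve the cytoskeleton.
3. Wash, fix, stain, and image alongside unextracted cells so intensities are comparable. Exclude nuclei, since DNA binds the probe.
4. Report each region's extracted/unextracted mean DNase I signal, after background subtraction. Higher inner values suggest underestimated rim enrichment, whereas higher rim values mean it could be false.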